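When you silence a secreted factor in tumour cells and transfer their conditioned medium to responder cells, full-strength medium may hide the effect of a good knockdown. Testing only undiluted medium could then make you dismiss a factor that contributes.

U87 glioblastoma medium is potent enough to activate ERK in hCMEC/D3 brain endothelium even at 1:50. At 1:20, IL-8 knockdown reduces the induced permeability, prevents VE-cadherin redistribution and partly lowers phospho-ERK. The evidence that these effects disappear at full strength is thin. Residual IL-8 may saturate the response, or Gro-α and VEGF may partly cover its loss. Alternatively, silencing could reduce cell number or general secretion, producing a broadly weaker medium that differs only after dilution.

Whichever applies, match producer cell numbers and confirm depletion by ELISA for several independent siRNAs. Run knockdown and non-silencing control media side by side, undiluted and identically diluted, with a serum-free baseline. For U87 IL-8, 1:20 is one working dilution. The need for dilution is not established for other factors, cells or slower readouts, but the extra wells are cheap, so include them there too.

One way to read the response in starved hCMEC/D3 cells is to measure phospho-ERK at 5 minutes and passage of 40 kDa FITC-dextran (1 mg/mL) at 1 hour. Image VE-cadherin at 5–15 minutes, because it largely recovers by 30.

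Undiluted medium is still right if it already shows a clear knockdown effect and you only need to know whether the factor contributes. It is also right if you are asking whether the knockdown disables full-strength medium. If the media differ at neither strength, first try adjusting the dilution until the control response is partial, since 1:20 may still be saturating. If there is still no gap, test the factor with a neutralising antibody. In hCMEC/D3 cells, an IL-8 antibody (2 µg/mL, preincubated with the medium) reduces the response to U87 medium, as does blocking the receptor CXCR2 with SB225002 (200 nM, 45 minutes beforehand).

If the media differ only after dilution, work at that dilution and add recombinant factor back to its level in diluted control medium. A response restored to the control level ties the difference to that factor at that dose.

Above all, before concluding that a knockdown does nothing, compare control and knockdown media both undiluted and diluted, starting at 1:20, and report both results.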